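Summing the soil fungal reads labelled "plant pathogen" is meant to gauge disease pressure on potted grass. But the label covers parasites of any plant, and an apparent treatment effect can come from one fungus that probably lives on moss in the pots. Only splitting the sum by taxon reveals this.

My general note is that a total can move because of a member I never meant to count.

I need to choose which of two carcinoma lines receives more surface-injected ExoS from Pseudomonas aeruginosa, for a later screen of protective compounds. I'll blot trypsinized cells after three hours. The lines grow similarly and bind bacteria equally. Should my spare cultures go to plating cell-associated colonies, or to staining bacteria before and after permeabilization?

My band is a sum as well. Injected ExoS corresponds to the grass pathogens, and ExoS from internalized bacteria, equally safe from trypsin, to the fungus on the moss. I could pick the line that swallows most bacteria and build the screen around the wrong process.

Equal binding leaves room for severalfold differences in uptake, which the band can track, although that link is only a correlation. Plating would lump inside and outside together, so I'll stain. On matching slides I'll label surface bacteria, permeabilize, label all bacteria in another colour, and score about 150 cells per line. I can't delete a contributor from a band as I could from a taxon table. So if the band ratio follows the internal ratio, I won't choose on band strength.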